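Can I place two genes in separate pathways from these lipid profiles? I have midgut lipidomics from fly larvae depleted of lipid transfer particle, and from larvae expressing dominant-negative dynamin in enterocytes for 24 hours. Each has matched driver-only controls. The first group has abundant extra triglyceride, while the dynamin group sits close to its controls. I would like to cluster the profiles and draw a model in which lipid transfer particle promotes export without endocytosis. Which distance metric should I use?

Repeat the dynamin arm with a 6-hour induction before choosing a metric. Your present samples cannot support that model, because dynamin inhibition loads the gut only temporarily. Droplets rise in the first 3–6 hours and have dropped markedly a day after induction. Retention from lipid transfer particle depletion persists, so clustering could separate the groups even if both act on the same export step. The late decline might reflect failing uptake, though this has not been tested.

Put larvae reared at 18°C onto prewarmed food at 29°C, offsetting the batches so that all are dissected after equal exposure. Treat the controls identically. The window is based on qualitative observations in second instars, so ideally stain at 0, 3, 6, 9, 12 and 24 hours and pick the first time resembling lipophorin knockdown.

Then normalise to polar lipid and compare both totals and species proportions, remembering that the depletion has acted much longer. Also stain for lipid transfer particle if you can. Its accumulation at enterocyte boundaries would support a role for endocytosis.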